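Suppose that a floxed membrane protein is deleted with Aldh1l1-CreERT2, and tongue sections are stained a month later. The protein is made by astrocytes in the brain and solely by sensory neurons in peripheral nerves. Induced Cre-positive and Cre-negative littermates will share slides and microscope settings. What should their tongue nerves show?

Variation between staining runs is the obvious concern, but shared slides and settings deal with it.

The plan does rely on a cell-type label outside its familiar tissue, where other lineages may share it. Beads meant to capture astrocytes from young mouse forebrain, for example, also collect myelin-lineage cells, probably through a common antigen.

Aldh1l1 likewise occurs in tongue Schwann cells, and this driver can lower a floxed protein in tongue nerves. For deletion to remove signal, however, the additional cells must be making the protein. Here the nerve's entire supply comes from neurons, so Schwann cells have none to lose. Expect the axonal staining to survive glial deletion, and carry out the ordinary littermate comparison as planned.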